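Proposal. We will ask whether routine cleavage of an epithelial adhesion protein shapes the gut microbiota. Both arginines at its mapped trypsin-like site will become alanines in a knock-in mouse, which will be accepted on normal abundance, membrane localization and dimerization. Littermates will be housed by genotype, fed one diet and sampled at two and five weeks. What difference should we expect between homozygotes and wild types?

Review. The acceptance criteria establish that a component is made and delivered, but the interpretation assumes that it performs. Criteria of that sort overcount successes, since they miss every subsequent failure. Mosquitoes kept hot can carry established malaria cysts without parasites ever reaching their saliva, and so seem infectious when they are not.

Here the unobserved last stage is sealing the intestine. I expect the line to meet all three criteria and still have a severely leaky gut, with most homozygotes dead before the second sampling. Structural damage and excessive blockade of necessary cleavage are both possible explanations. Any microbial shift at two weeks could simply reflect a dying, null-like animal, yet would be attributed to lost cleavage.

The applicants should substitute glutamine for the P1 arginine alone, immediately before the cut. This suppresses cleavage so well that removing the neighbor offers little, although they should confirm that in tissue. As even this allele may be partly defective, acceptance should rest on survival, histology and quantitative permeability alongside wild-type, substrate-null and protease-null mice. Resemblance to the protease null would support a role for cleavage, while resemblance to the substrate null should stop the line being used.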